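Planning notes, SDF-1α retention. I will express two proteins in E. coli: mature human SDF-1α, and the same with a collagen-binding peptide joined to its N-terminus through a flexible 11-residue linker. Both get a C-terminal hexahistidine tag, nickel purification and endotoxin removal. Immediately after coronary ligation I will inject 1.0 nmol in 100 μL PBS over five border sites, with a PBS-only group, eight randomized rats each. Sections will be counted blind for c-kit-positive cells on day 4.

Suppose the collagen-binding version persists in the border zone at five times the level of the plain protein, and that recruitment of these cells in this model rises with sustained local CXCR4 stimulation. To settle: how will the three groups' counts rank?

Let's imagine day 4 has arrived. Both proteins were pure, endotoxin was low, the fusion stayed in the border zone, and yet its counts look like PBS. What could we have missed? Nothing we checked tells us whether the retained protein activates CXCR4.

So we draw the receptor interaction in two steps. The body of SDF-1α docks on the outside of CXCR4, and then its free N-terminus, especially Lys1 and Pro2, enters the transmembrane pocket to trigger signalling. Removing or altering those residues can abolish agonism while preserving binding. We have attached a peptide and an 11-residue linker at exactly that point. Flexibility helps the domains fold independently, but it cannot restore the free end. To cancel fivefold retention we need only lose roughly 80 percent of the activity, and we should expect to lose considerably more.

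Could tissue proteases rescue us by releasing active chemokine? They would have to cut almost exactly before Lys1, and we have designed no such site. Cleavage by MMP-2 within the chemokine's N-terminus would inactivate it instead.

We should also ask whether the plain protein works, since E. coli will probably leave an initiator methionine before that lysine. SDF-1 generally tolerates this single extra residue, and the C-terminal tag is away from the activation site. It should therefore give us a real, though brief, signal.

Our likeliest ranking is plain SDF-1α highest, with the fusion about equal to PBS. The plain protein's lead may be modest because it clears quickly, and the fusion would fall below PBS only if it appreciably blocked endogenous SDF-1. Before using rats, we should move the linker and collagen-binding peptide to the C-terminus, then confirm collagen binding and compare CXCR4-dependent chemotaxis with native SDF-1α. Only with activity preserved should we expect the fusion to rank first.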